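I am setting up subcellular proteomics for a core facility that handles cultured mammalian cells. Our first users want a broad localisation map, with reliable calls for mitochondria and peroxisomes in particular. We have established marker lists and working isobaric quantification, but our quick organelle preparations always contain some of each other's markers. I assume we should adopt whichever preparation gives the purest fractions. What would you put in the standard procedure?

Build the procedure around the compartments that users must distinguish. Purity is the wrong criterion, because classification needs only reproducibly different distributions across fractions.

For mitochondria and peroxisomes, begin with differential centrifugation. Pelleting rate scales as diameter² × (particle density − medium density), so the larger size of many mitochondria probably explains why closely spaced spins can resolve them. Equilibrium banding on 8–18% iodixanol uses density alone and can separate this pair less clearly.

1. Ask for the priority pairs. Pelleting tends to struggle with peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion. Consider a gradient for higher overall resolution or for ribosomal subunits, allowing about fourfold more cells and threefold more time. Add a chromatin preparation if users must distinguish it from other nuclear proteins.
2. Break cells gently in isotonic sucrose without detergent, and remove intact cells at 200 × g.
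3. Take nine sequential pellets at rising force, finishing around 120,000 × g. The remaining supernatant is the tenth sample.
4. Measure all ten samples from a replicate in one multiplex, then divide each protein's values by their sum.
5. Review several principal components, since pairs such as Golgi and plasma membrane may part only in later ones. Check whether endosomal markers track peroxisomes.
6. Calculate the mean Euclidean distance between each pair of marker sets from complete profiles. Divide it by each set's own mean internal distance, and flag ratios close to one.
7. Combine unresolved classes before classification, and report cross-validated marker F1 scores. Warn users that more than half of proteins may lack a confident single location.

Require a marker pilot for every new sample type, because direct evidence is limited and experience differs among laboratories. In mouse liver, for example, pelleting followed by a denser iodixanol gradient separates the pair well, with peroxisomes banding denser. If a user brings an established gradient, blot its fractions for both organelles before replacing it.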